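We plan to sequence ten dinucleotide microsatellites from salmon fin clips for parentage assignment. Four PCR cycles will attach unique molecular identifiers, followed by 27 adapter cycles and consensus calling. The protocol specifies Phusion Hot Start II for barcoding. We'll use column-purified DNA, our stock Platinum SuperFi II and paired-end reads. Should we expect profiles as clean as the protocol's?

You would be borrowing one enzyme's performance for another with a similar description. Specifications only cover the errors they measure, and mistakes made while a molecule is being labelled can pass to all its copies.

Here, fidelity describes substitutions, whereas your profiles depend on stutter, the loss or gain of repeats. On tetranucleotide repeats, SuperFi II can give twice Phusion's stutter, though both proofread and have DNA-binding domains. Nobody knows why, and consensus preserves the ratio. I suspect you'll see extra shortened reads that could pass for alleles, but the gap may differ for dinucleotides.

Measure it before assigning parents, since those four cycles can matter more than the adapter PCR. Barcode DNA from a few fish of known genotype with each enzyme, keeping the adapter enzyme fixed. At each locus, divide reads one repeat short by all assigned reads, before and after consensus, and set your filters from the enzyme you adopt.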